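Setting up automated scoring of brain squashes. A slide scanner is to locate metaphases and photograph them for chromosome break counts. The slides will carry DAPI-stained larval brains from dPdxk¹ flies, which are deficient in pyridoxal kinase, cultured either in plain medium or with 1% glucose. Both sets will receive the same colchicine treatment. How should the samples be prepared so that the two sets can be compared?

Glucose with this genotype is the warning sign: roughly two fifths of mitotic cells retain spindles after standard colchicine, and a DNA stain does not show spindles. Before scanning, stain companion brains from both sets for tubulin. Where spindles persist, include 1.7 mM tyrosine in both sets for the whole incubation, and expect about half as many cells with spindles. Evidence that breakage is unaffected is limited, so compare counts with and without tyrosine. Pyridoxal phosphate improves arrest but suppresses sugar-induced breaks, so use it only in rescue controls.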